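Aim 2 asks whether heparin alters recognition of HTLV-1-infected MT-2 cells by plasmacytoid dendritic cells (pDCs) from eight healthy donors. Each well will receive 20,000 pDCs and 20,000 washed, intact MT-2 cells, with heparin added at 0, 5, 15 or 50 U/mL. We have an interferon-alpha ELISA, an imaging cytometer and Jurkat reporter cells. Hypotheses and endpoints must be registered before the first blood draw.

Register an increase in interferon and cell contacts as the hypothesis, and make transmission a separate endpoint with no change predicted. A blocking hypothesis would borrow from free-virion behavior. Virus held in an intact surface matrix is probably protected from competition, and multivalent heparin may instead link that matrix to pDCs. Support is narrow and may not extend to every line, so tests will be two-sided and no fold change will be assumed.

The primary endpoint is the within-donor log ratio of interferon at 50 versus 0 U/mL after 22 hours. Intermediate doses will describe the response curve.

Parallel low-adherence wells containing fluorescent MT-2 cells will be gently harvested at 4 hours, fixed and stained for CD123. From about 8,000 events, image-confirmed conjugates will be divided by the sum of conjugates, single pDCs and single MT-2 cells. Only the Jurkat assay will support claims about transmission.

Controls comprise supernatant, a 0.4 µm transwell, the inhibitory envelope receptor-binding domain, and a TLR7 agonist with and without heparin. Adhesion will be favored if contacts and interferon rise while the agonist response holds steady.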